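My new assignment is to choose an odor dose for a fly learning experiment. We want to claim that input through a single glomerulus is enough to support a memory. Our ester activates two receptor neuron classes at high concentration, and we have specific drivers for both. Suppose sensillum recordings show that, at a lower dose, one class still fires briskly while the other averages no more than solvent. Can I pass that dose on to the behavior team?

The whole claim depends on the second class being silent, and my electrodes can only put an upper bound on its response. Imaging axon terminals can expose activity that averaged recordings miss, probably by combining dozens of axons. This is known, on limited evidence, for fly ab4a neurons with E2-hexenal, so for our ester it is a risk I need to check.

I will express GCaMP6f in the second class, expose the antennal lobes, and capture its left and right glomeruli in one two-photon plane at 925 nm and 11 Hz. Doses will run from below our candidate to above it, with solvent trials between them. Each gets three 500 ms puffs at 45 s intervals. After averaging ΔF/F across both glomeruli and the repeats, I will ask where the signal exceeds solvent and starts climbing. A projection neuron recording at the candidate dose would help too.

If those terminals respond, I will lower the dose and recheck both classes. Otherwise, I will hand it over with the second input described as "not detected", with confidence intervals.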